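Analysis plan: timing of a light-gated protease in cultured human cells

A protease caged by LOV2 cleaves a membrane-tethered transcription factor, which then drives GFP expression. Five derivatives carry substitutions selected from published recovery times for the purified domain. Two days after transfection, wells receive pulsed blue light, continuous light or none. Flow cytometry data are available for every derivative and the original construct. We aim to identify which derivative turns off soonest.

Cleavage is irreversible, so these cells had two days to accumulate signal before illumination. Because recovery substitutions frequently impair the switch, we will presume raised background until unlit wells show otherwise. Published experience is sparse and inconsistent, making that check essential.

Each derivative's dark signal will be reported against the original's, and leaky or light-insensitive constructs excluded. The remainder will be ranked by background-subtracted pulsed response relative to their own continuous-light response, provided neither is saturated. Purified-domain rates will not substitute for this comparison, since they can greatly overstate the change within a fusion.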